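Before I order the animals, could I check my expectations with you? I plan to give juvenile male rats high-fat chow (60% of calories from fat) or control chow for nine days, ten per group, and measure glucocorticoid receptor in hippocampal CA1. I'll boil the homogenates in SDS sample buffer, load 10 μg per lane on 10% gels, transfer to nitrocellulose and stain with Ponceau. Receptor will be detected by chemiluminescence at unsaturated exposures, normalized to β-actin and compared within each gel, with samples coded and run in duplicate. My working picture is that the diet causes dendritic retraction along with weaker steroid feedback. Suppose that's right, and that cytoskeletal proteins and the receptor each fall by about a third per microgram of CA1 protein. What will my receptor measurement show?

It will show little or no change, even though the receptor has really fallen. I'm looking at your denominator: β-actin is a cytoskeletal protein, so in your picture it drops by a third too. With 10 μg in every lane, both bands fall to about 0.67 of control, and 0.67 divided by 0.67 is 1. Duplicates and coding won't help, because the cancellation happens in every high-fat sample.

You already have the remedy in your Ponceau stain, though. Image it before blocking, check that it's in the linear range, and normalize to total lane protein. The receptor should then come out about a third lower. I'd report actin as a separate outcome.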